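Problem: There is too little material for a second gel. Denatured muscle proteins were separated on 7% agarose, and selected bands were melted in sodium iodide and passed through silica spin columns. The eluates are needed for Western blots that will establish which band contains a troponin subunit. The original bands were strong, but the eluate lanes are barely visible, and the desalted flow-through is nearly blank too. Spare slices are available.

Likely cause: The protein is still on the columns, so a negative blot would mean little. Conditions borrowed from DNA work can leave protein bound but hard to elute, possibly because it oxidizes and crosslinks during heating.

Remedy: Start again with spare slices, and add fresh β-mercaptoethanol or DTT to about 1% before any heat is applied. Even 2% DTT in the eluent cannot substitute for this, and stronger binding will not address the loss.

Use 10 gel volumes of 7.5 M NaI and 4 of 3.75 M NaCl, giving 5 M and 1 M, and include the reductant. Adjust to just under pH 5 for a modest gain with small proteins. Warm only until dissolved, load in portions, and rinse with absolute ethanol, as aqueous rinses strip protein. Elute in 20 mM Tris, pH 8, containing 0.1% SDS.

Verification: The size of the benefit is not well established. Carry a known quantity through with and without reductant, and compare all fractions against diluted input on SDS-PAGE before interpreting the blots.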